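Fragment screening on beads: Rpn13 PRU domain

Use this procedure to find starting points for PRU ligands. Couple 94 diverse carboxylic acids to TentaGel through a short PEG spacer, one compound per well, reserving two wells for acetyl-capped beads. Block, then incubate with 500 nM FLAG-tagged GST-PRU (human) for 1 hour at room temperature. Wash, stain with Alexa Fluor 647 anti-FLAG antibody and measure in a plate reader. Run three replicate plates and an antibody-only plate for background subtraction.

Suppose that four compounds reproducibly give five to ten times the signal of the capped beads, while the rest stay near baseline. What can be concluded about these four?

Picture the hour from the protein's side. It arrives as a dimer, because GST dimerises, carrying two PRU domains and two GST subunits, each larger than PRU. It meets a dense layer of fragments and samples them with every exposed surface. PRU offers a fairly shallow protein-binding face, while each GST offers a glutathione site and an adjoining hydrophobic pocket that accepts many small aromatic compounds. Your acids are now amides, and a tethered hydrophobic amide is a reasonable guest for that pocket.

During the washes, a singly attached protein leaves quickly, but one held at two sites can let go and rebind. That helps weak fragments score whichever domain is holding on. The antibody then sees the same FLAG tag either way. Capped beads show that the fragment is needed, and the antibody-only plate removes direct antibody binding and bead fluorescence, but neither contains GST without PRU. Only a few GST binders among 94 compounds would account for your entire result, which is quite plausible, and they would reproduce just as well as real hits.

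The protein might also unfold and stick during the wait. An hour at room temperature is mild and most beads stay at baseline, so general stickiness is unlikely, although a particularly greasy compound could still retain protein nonspecifically.

You can conclude that these four immobilised compounds capture the FLAG-GST-PRU preparation, but you cannot yet call them PRU ligands. Retest them against FLAG-GST alone at the same molar concentration, and against PRU on an unrelated multivalent carrier, since losing signal with monomeric PRU could simply reflect lost avidity. Set aside those that bind GST comparably. Make the survivors as soluble amides and confirm binding to tag-free PRU, ideally by NMR, before starting any optimisation.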